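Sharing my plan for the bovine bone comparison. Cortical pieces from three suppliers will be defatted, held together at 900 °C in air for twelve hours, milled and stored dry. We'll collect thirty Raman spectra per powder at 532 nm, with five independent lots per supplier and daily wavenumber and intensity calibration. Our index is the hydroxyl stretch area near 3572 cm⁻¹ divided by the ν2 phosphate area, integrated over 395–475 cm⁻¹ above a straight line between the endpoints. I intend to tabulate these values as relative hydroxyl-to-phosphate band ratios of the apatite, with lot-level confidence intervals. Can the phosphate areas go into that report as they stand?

What does a straight baseline across 395–475 cm⁻¹ require? The window must hold mainly apatite phosphate signal on a smooth background. The ν2 components lie near 430 and 450 cm⁻¹. Firing sharpens them, so both should sit inside the endpoints. Could collagen or fat interfere? Twelve hours at 900 °C in air should remove both, along with their fluorescence.

Could the fired mineral itself glow there? With 532 nm excitation, the window falls at about 543 to 546 nm. Erbium can emit narrow lines in that region, and a straight baseline would not remove them. That would worry me in geological apatite or fossil bone. But I take these supplies to be modern cattle bone, which carries very little rare earth content. I judge that risk small.

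Could firing create another phosphate? Calcium-deficient apatite can form tricalcium phosphate, whose bands overlap this window. Bovine cortical bone, however, usually stays overwhelmingly hydroxyapatite at this temperature. A little calcium or magnesium oxide should add nothing important here. Substantial conversion would also show plainly beside the main band near 960 cm⁻¹.

Is it fair to divide bands so far apart? Detector response differs between them, but the daily intensity calibration covers that. Crystal orientation matters too, but milling and thirty spectra per powder should average it well. The five independent lots are the right units for the intervals.

Does the label claim too much? Firing drives off carbonate and changes hydroxyl content, so these values describe the calcined apatite. The pieces share one firing, and the table claims only relative band ratios. That matches what is measured.

I am fairly confident the phosphate areas can go into the report as they stand. Go ahead as planned.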